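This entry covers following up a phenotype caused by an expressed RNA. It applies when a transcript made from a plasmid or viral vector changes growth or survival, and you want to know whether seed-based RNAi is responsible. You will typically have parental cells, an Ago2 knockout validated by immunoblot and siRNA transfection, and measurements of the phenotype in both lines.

Calling a surviving phenotype "RNAi-independent" may discard the true mechanism, because Ago2 loss can stop transfected siRNAs yet spare expressed shRNAs.

1. Express at least two seed-acting shRNAs and a scrambled control with your transcript's vector type, selection and schedule, because delivery can affect Ago2 dependence.
2. Verify expression and compare against negative controls within genotypes, since poor expression mimics rescue.
3. Read the shRNAs first. Persistence argues against RNAi only when they fail, as other Argonautes might otherwise be responsible.
4. Recheck in every new line, because experience elsewhere is inconsistent.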